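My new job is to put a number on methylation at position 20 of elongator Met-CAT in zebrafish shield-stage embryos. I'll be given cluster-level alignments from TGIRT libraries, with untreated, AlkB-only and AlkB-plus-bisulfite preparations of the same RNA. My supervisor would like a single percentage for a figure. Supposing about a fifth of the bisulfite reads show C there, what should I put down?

The routine answer would be 20%, perhaps divided by the share of transcripts encoding C, but both figures assume that only cytosines yield C reads. This cluster includes U20 members. TGIRT often puts G opposite what is probably a modified uridine at this position, giving a C in the read, and AlkB doesn't remove that signal. If half my transcripts encoded U and two in five of those read as C, I'd see 20% with no m5C at all. The correction would turn it into 40%.

So I'll list the expressed members and their bases at position 20, then look for differences elsewhere that bisulfite leaves intact. Position 20 itself and other C/T differences are off limits. If those markers let me split the reads, I can count Cs by group in each library.

Should the U20 group show C without bisulfite and supply all the Cs after it, I'll report an artefact. Should the C20 group retain C amid well-converted neighbours, I'll check for residual m3C20 and arrange independent validation. If I can't split them, the figure will say "unresolved C retention", with no methylation percentage.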